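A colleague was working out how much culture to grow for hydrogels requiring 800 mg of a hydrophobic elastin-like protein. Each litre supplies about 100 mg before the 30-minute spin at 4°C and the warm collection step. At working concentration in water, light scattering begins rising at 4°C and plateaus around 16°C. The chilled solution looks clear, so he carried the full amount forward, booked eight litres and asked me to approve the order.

Eight litres will probably fall short. This protein is beginning to aggregate at 4°C despite looking clear. Most should remain in the supernatant, but expect to lose about a third over 30 minutes, or a fifth in 2 minutes. Calculate litres as 800 ÷ [100 × (1 − loss)], giving roughly twelve or ten before later losses. Shorten the spin before trying urea, which at 4 M can block warm collection. These allowances are provisional, so spin an aliquot for 2 minutes, confirm contaminant removal, and measure loss as pellet over total product on a volume-corrected gel.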